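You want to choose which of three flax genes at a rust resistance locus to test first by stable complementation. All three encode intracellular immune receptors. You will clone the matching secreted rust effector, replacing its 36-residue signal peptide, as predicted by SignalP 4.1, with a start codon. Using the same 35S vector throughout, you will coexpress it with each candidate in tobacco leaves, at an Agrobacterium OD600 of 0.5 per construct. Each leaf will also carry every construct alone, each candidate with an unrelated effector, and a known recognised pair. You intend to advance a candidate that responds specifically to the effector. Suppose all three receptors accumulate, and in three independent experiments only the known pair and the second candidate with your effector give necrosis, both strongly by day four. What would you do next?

Necrosis in tobacco can come from an overexpressed receptor firing by itself, from a toxic effector, or from the infiltration. Here the second candidate and the effector are each harmless alone. Those single constructs may involve fewer bacteria than a pair, but the same candidate with an unrelated effector carries the full load and also stays healthy. With the comparisons made on the same leaves in three independent experiments, I read the response as specific to this combination.

I do wonder about the effector's starting point. Thirty-six residues is long for a signal peptide, and the cleavage site is only predicted, so I may have removed a little of the mature protein. That could destabilise it or destroy a surface needed for recognition, which would be a serious concern if nothing had responded. But this construct gives strong, receptor-dependent necrosis, so enough protein is made and it retains something the second candidate detects. It is much less plausible that trimming it created a new specificity for a receptor from precisely the matching locus.

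Could the first or third candidate be a false negative? Both accumulate, which excludes a simple failure of expression, although either might need a flax partner or a missing piece of the effector. I therefore cannot say that they have no role. Yet I am only deciding which gene goes first, and a hidden response in another would not erase the one I have.

What remains uncertain is whether recognition at 35S expression levels in tobacco means resistance when the fungus delivers its own effector into flax. More infiltrations with different effector boundaries would not settle that, whereas stable complementation tests it directly.

I am confident in the ranking, and think it likely that this is the resistance gene. I would put the second candidate into a susceptible flax line and challenge the transformants with rust carrying the matching effector.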